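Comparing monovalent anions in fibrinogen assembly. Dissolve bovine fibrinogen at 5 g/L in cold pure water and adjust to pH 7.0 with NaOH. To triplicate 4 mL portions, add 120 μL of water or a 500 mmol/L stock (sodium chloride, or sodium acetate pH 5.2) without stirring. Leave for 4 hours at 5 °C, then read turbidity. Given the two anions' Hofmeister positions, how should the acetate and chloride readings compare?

Imagine you finish with clear water blanks, tight triplicates and much cloudier acetate tubes, and conclude that acetate promotes assembly because it is more kosmotropic than chloride. That is the direction the Hofmeister series suggests, so nothing would look wrong. What those controls can't see is the pH after the addition, because only the acetate stock brings its own buffer.

Your additions give about 14.6 mmol/L salt. With a pKa near 4.76, acetate at pH 5.2 is roughly a quarter acetic acid, so you are adding about 4 mmol/L of acid. The only real buffer opposing it is the fibrinogen, at about 15 μmol/L. Its histidines and other groups can take up roughly 1 mmol/L of protons over the relevant range, so the acetate wins and the pH should fall to around 5.3 to 5.6. The chloride and water tubes will stay near 7. Buffer salts in the powder could soften that drop, but you would need several millimolar to prevent it.

That puts the acetate samples almost at fibrinogen's isoelectric point, about 5.5, where it is poorly soluble, especially in the cold at low ionic strength. By comparison, the specific difference between two fairly similar monovalent anions at 15 mmol/L should be small, since Hofmeister salting-out usually needs much higher concentrations. The pH effect is therefore very likely to dominate.

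Expect acetate to be far more turbid than chloride, mainly through isoelectric precipitation, so the result won't tell you their Hofmeister order. Flocs may settle over four hours and give a misleadingly low reading, so look at the tubes too. Make the acetate stock at pH 7.0, match the sodium concentrations and measure the final pH in each condition. I would then expect similar readings, with at most a modest acetate excess. A chloride sample acidified to about pH 5.5 would show how much the pH alone contributes.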